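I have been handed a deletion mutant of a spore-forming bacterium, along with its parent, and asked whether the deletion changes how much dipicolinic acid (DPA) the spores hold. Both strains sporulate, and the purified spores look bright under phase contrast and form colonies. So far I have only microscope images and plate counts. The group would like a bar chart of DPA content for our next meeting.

The customary route is to boil the spores and compare A270 against buffer, but that counts nucleotides, proteins and anything else absorbing there as DPA. A mutant with almost none could match its parent, however often I repeated the reading. Above all, I need to know what each preparation gives without boiling.

1. I will make about three independent preparations per strain, since background differs between them. I will count spores per OD600 unit, because losing DPA can change refractility.

2. From each I will take two 1 ml aliquots of about 2 × 10^7 spores. One boils for an hour while the other sits at 37°C, and then I pellet both.

3. I will record both supernatant absorbances and subtract unboiled from boiled. A high start with little gain suggests interference, though leaked DPA would look similar.

4. To distinguish them, I will put 10 µl of every supernatant into 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride. After 15 minutes I will read emission at 545 nm, exciting at 270 nm. Strong terbium signal without boiling suggests leakage or early germination.

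5. My standards go in the same buffer, as phosphate can suppress fluorescence. Within their linear range, I multiply the boiled-minus-unboiled concentration by extract volume and divide by spore count. If the assays conflict, I will plot the terbium values, provided a DPA spike is recovered.

6. Brightness and colonies do not exclude a defect, so I will also look for wet-heat sensitivity, lower density and a smaller OD600 fall during germination.

7. If DPA is absent, I will sporulate again with 100 µg/ml DPA. Rescue would implicate synthesis, while failure would only hint at uptake.

The evidence for this background is narrow, coming from Clostridium difficile mutants. My strain may be perfectly normal, but matching boiled readings alone could not tell me so.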